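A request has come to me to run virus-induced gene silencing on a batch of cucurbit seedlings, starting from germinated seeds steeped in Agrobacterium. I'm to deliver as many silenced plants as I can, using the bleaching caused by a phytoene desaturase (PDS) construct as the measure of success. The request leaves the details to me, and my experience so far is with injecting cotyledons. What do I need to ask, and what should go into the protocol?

I need to ask for the species, strain, vector and soak time, because they determine whether I already know the right density. My habit would be OD600 0.8–1.0, and that can waste most of a batch. When bottle gourd spends 24 hours in GV3101 with a cucumber green mottle mosaic virus vector, bleaching reaches about nine seedlings in ten at 0.4 and falls to near a quarter at 1.0. I'm less sure of the margin between 0.4 and 0.6, but 1.0 is plainly the wrong choice there.

The handling is simple. I'll select seeds whose radicles measure 1–4 cm, and take up the bacteria in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone at the chosen density. I'll pour about 40 ml over the seeds in a 9 cm dish, without fully covering the radicles. After 24 dark hours at 20–23°C, I'll blot them and sow. If the crop is watermelon I'll peel the seeds first, although that practice rests on informal experience, and an unpeeled PDS batch alongside would show me whether it helps.

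Outside that bottle gourd combination, the best density has yet to be worked out. For a new species, vector or soak time, I'll first give about 30 seeds each the PDS vector at 0.2, 0.4 and 1.0, and add an empty-vector control. At three weeks after sowing, I'll record how many survive and how many bleach per seed treated. Poor results across the board mean checking the inoculum and trying peeling. Good results across the board mean staying with 0.4. Anything else means choosing the density with the highest yield of bleached plants per seed.

If the request matches the bottle gourd conditions, I'll go straight to 0.4. If it doesn't, I'll put the three-week comparison at the start of the schedule.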